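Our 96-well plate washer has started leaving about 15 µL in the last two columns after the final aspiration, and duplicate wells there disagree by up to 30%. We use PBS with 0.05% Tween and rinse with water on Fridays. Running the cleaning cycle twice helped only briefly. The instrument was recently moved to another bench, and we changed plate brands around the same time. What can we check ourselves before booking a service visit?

My first suspect is partly blocked aspiration pins, since cleaning helped briefly and PBS left standing all week deposits salt. That fits best if your head has separate pins for those columns. If one eight-pin manifold visits every column, look first at leveling and plate fit.

To separate these, wash an old-brand plate, a new one, and a new one rotated 180 degrees. If only the new brand stays wet, suspect the settings, or warped plates if the wet wells follow the rotation. If all three fail at the same machine position, it's the pins or the leveling.

For blockage, remove the manifold, clear the pins with the supplied stylus, soak it in warm water with mild detergent, and flush well. Next, put a spirit level on the carrier, reseat the carrier and manifold, and check for tubing kinked in the move, a loose waste cap or a wet vacuum filter. For the new plates, lower the aspiration height in 0.1 mm steps, keeping the pins just off the bottom, and add a crosswise final aspiration if available.

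Aim for about 2 µL or less per well. Book service if a pin is bent or the residue persists. Meanwhile, rotate plates halfway through washing and tap them dry on towels, and repeat assays that relied on those columns. Rinsing with water daily should stop the salt returning.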